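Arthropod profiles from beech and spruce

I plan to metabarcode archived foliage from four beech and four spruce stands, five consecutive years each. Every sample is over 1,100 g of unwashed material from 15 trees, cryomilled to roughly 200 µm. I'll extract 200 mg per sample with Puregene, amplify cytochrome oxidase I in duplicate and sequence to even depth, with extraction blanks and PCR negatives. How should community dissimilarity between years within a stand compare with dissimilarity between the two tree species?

Consider what happens to the DNA on its way to your tube. It starts inside a mite, an aphid or a leaf miner, or in frass and saliva on the surface. With no washing, it stays with the leaf. During cryomilling, nucleases are stalled while brittle bodies shatter and spread through the powder, and on thawing in lysis buffer it is protected by detergent and EDTA. Short mitochondrial targets should arrive in good condition.

Its chanciest moment is the scoop, because 200 mg is only about one part in 5,500. However, at 200 µm that portion holds roughly 50,000 particles, and one arthropod fragment can carry thousands of mitochondrial copies. A lone tiny visitor will often be missed, whereas a population contributing a few hundred milligrams of tissue should supply roughly ten fragments, plus its feeding traces. Duplicate PCRs cannot recover what the scoop missed, so rare taxa will flicker and inflate dissimilarity somewhat. To erase the host contrast, though, dropout would have to affect the common residents too, which is unlikely in such finely mixed material from 15 trees. Those residents differ strongly, since many beech miners, gall midges and aphids cannot live on spruce, and the reverse holds for spruce specialists.

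You should therefore find clearly greater dissimilarity between beech and spruce than between years within a stand. Samples should cluster first by tree species, with smaller but appreciable differences among years reflecting weather, population swings and some chance detection of rare taxa. Your plan suits that comparison.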